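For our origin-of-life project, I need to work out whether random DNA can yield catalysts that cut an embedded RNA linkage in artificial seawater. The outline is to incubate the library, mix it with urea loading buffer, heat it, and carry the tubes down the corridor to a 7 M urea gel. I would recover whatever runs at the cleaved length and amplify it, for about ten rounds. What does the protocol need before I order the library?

Seawater has nearly half a molar sodium and about 50 mM magnesium, and my outline sends it straight into the loading sample. Roughly a tenth of that is enough to fold some guanine-rich strands within minutes of cooling, about the length of my walk. They stay folded through 7 M urea and can land in the product slice uncut. A random library may well contain some, and with repeated amplification they could displace any catalysts. Showing that the band depends on sea salts wouldn't settle anything, since folding needs cations too.

The seawater can stay in the reaction, but it must come out afterwards. I'll add enough EDTA to cover both magnesium and calcium, ethanol-precipitate, wash the pellet well and dissolve it in salt-free urea buffer. The heat block moves next to the gel: 90 °C, five minutes, load immediately.

To check the pool, I'll run halves of one reaction, prepared each way, beside markers, and watch whether desalting returns the band to full length. I'm ordering constructs with different labels flanking the RNA linkage too, and will claim catalysis only when I see both fragments.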